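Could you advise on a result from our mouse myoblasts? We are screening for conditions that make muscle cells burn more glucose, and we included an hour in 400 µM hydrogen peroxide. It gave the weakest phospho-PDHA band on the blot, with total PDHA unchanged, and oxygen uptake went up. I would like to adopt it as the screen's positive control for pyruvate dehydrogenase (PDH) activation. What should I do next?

Such readings can arise when peroxide lowers inhibitory phosphorylation while reversibly oxidizing three cysteines in PDH's DLAT subunit. Oxidation overrides the dephosphorylation, and glutamine can fuel the extra respiration, so your control most likely inhibits PDH.

Isolate treated and untreated mitochondria with phosphatase inhibitors, and compare PDH activity per milligram of protein. Omit reductants, which could erase the inhibition. Repeat the oxygen readings with glutaminase blocked. The evidence comes mainly from human lines and varies between laboratories, so check your myoblasts before adopting this control.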